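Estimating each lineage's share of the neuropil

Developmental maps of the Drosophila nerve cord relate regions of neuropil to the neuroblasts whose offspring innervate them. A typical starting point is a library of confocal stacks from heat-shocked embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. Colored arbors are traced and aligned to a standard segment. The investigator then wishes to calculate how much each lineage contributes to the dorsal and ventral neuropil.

Build the library from two separately shocked cohorts, one at stages 5–8 and one at stage 11. Recombination is thought to occur in neuroblasts that have already delaminated, often after their first division. A library made with early shocks alone can therefore nearly omit the late-forming fifth or so of lineages, inflating the shares assigned to the rest.

Begin with eggs laid over one hour at 25°C. The first cohort receives its single shock about 2.5–3.5 hours after laying, and the second at about 6–7 hours. Immerse sealed agar plates at 37°C for 28 minutes, modifying the exposure until neighboring clones can be distinguished.

Next, suppress continued recombination by holding embryos at 14.5°C, for 16–18 hours in the first cohort and 20 hours in the second. Return them to 25°C for 5.5 hours and 2 hours, respectively, to increase the signal. Record living embryos at stages 16–17, with the default GFP outlining cortex and neuropil.

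Name each clone from the location of its cell bodies and the routes of its axons. Represent early lineages with first-cohort clones only, since several of their progeny predate the second shock. Rely on the second cohort for NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Count examples by lineage and cohort throughout, and bring the shock closer to a poorly represented neuroblast's delamination before enlarging the screen.

Before calculating shares, compare each tracing with dye-labeled lineages and annotate absent branches. Even early clones commonly omit first-born neurons, including aCC, pCC and TB, so arbor volumes are minimum estimates. Complete arbors require DiI labeling of individual neuroectodermal cells.

Finally, express shares relative to the labeled material and list unrecovered lineages, which may include NB5-5. The two windows rest on limited, indirect evidence, and the cohort counts show how well they have served a particular map.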